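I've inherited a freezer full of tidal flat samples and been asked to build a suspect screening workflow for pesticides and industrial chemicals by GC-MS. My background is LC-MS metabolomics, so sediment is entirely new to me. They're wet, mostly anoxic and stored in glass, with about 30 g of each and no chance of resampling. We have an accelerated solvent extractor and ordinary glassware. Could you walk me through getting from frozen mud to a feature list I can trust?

I would freeze-dry, extract by ASE, remove sulfur with copper granules, and acquire full-scan EI data. Rehearse on spiked mud collected locally before touching the archive. Sulfur is the main surprise in anoxic sediment, because it coextracts and swamps part of the chromatogram.

Thaw each jar once in the fridge, homogenize with its pore water, take about 10 g wet and refreeze the rest. Weigh before and after freeze-drying, remove shells and grind. If volatile suspects matter, or you have no freeze-dryer, mix wet mud with diatomaceous earth instead and measure moisture separately.

Add labeled surrogates spanning your volatility and polarity range, then extract with 1:1 dichloromethane and acetone at 100 °C and 1,500 psi for two or three five-minute cycles. Dry over sodium sulfate, concentrate into isooctane without reaching dryness, and archive half.

Use 10 to 40 mesh granules, which are much gentler on pesticides than fine copper powder. Activate them with concentrated hydrochloric acid and rinse three times each with ultrapure water, methanol and dichloromethane. Add half a teaspoon at a time until fresh copper stays bright, refrigerate overnight, and add more if it darkens. Some compounds may still drop, so check recoveries in your rehearsal, along with removal of sulfur (m/z 64 and 256).

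For dirty extracts, gel permeation removes both bulk matrix and sulfur. A gravity glass column of Bio-Beads S-X3 works, with the collection window established using standards and sulfur. Tetrabutylammonium sulfite is another fallback, but can lose some compounds badly, so back-extract its aqueous layer to recover polar ones. Avoid acid cleanup for a broad screen. Finish at 0.5 mL in isooctane or ethyl acetate with an injection standard.

Inject 1 µL splitless onto a 30 m 5% phenyl column, ramping from 60 to 310 °C at about 8 °C per minute and scanning m/z 50 to 600. Randomize samples and include pooled QCs, an alkane ladder, and a procedural blank and matrix spike per batch. A sediment reference material checks extraction of aged residues.

Unlike electrospray, EI often gives no molecular ion, so treat deconvoluted spectra as your features, using MS-DIAL or AMDIS. Start by requiring signals five times the blank, QC RSDs below 30%, library matches above 800 and retention indices within about 20 units. Review rare hits individually, since pooling dilutes them. Confirm important identifications with standards, and trust nondetects only for chemistry your spikes show survives.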